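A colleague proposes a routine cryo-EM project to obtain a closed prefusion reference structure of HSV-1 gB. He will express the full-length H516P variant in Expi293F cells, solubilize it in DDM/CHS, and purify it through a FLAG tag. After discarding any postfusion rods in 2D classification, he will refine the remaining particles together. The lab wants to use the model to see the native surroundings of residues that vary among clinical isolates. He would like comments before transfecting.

The construct has to change. H516P traps full-length, detergent-solubilized gB in an open, primed conformation. His plan could run smoothly and yield a sharp map of the wrong state, and collecting more images would not rescue it. N511P has the same effect, and H534F also eliminates the closed form, so neither is a substitute.

Wild type is already about three-quarters or more closed and preserves the local detail he needs. Adding the S392C/A527C disulfide without any proline would remove detectable open and postfusion particles, making it the right choice if uniformity were the goal. However, it distorts the loop carrying residue 392, which is a drawback in a native reference.

The processing also needs another stage, because removing rods leaves open and closed trimers mixed together. The revised procedure is as follows.

1. Express wild-type residues 31–904 in Expi293F cells, with a signal peptide and an N-terminal 3×FLAG tag. Preserve the tethering helix around residues 90–105, since disrupting its binding face produces only postfusion particles.

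2. Extract in 1% DDM/CHS at pH 8.0 for 2 hours at 4°C. Purify through the tag, freeze grids and collect as planned.

3. Remove junk and postfusion particles. Roughly a tenth of the gB will be postfusion and another tenth open, which is normal for this preparation.

4. Subclassify the prefusion-like particles in three dimensions and compare each class with the closed and open wild-type models. The closed form shows straight, tightly bundled helices and a sealed apex. The open form shows a cracked apex and a kink near residue 511.

5. Count the particles in each state. If wild type comes out mostly open, examine the extraction and processing. With the expected closed majority, refine those particles alone and map the variable residues onto that model.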